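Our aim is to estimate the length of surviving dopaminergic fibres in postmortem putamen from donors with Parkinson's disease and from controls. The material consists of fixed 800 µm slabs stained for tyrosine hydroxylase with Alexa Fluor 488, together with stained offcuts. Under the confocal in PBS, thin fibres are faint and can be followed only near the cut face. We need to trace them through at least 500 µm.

**Rationale.** Any fibre dimmed below detection would be scored as lost, making the choice of medium our most consequential decision. Iodinated contrast agents reduce emission from xanthene dyes such as Alexa Fluor 488. The effect strengthens with iohexol concentration, so conventional RIMS, at about 80-88% w/v, is a poor starting point. We provisionally select OPTIClear, in which additional solutes allow a refractive index of 1.47-1.48 at 32% iohexol. Residual dimming is expected. We will not rely on antifade, because the loss does not appear to come from bleaching.

**Preparation.** Each 10 mL batch will contain 2.0 g N-methylglucamine, 3.2 g iohexol and 2.05 mL 2,2'-thiodiethanol. These will be dissolved in a small amount of water and titrated to pH 7-8 with hydrochloric acid before dilution to volume. Washed tissue will spend six hours, gently agitated at 37 °C, in no less than three tissue volumes. It will be mounted in that bath solution and scanned without delay.

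**Validation.** The size of the loss must be established for our own label. Offcuts will be scanned in PBS, equilibrated in either OPTIClear or RIMS, and rescanned at the same locations and settings. Retention will be (S − B) in medium divided by (S − B) in PBS, where S is fibre intensity and B is adjacent background. Only fibres near the cut face will enter this ratio, since transparency gains at depth can offset dimming. Visibility above background at 500 µm will be assessed separately. Both measurements will be repeated after the expected length of an imaging session.

**Decision and analysis.** Of the media that allow tracing at 500 µm, we will use the brightest. Medium and immersion time will be identical for all donors. Slabs will then go back into PBS to avoid declining signal during storage. Fibre length per tissue volume will be compared with the donor as the unit of analysis.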